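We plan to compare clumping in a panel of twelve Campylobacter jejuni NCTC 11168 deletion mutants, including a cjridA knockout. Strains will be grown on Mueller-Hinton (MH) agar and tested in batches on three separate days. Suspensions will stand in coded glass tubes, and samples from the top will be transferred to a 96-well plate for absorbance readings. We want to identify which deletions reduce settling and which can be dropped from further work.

The default condition will be MH broth with 0.002% Tween-20, read at about 24 hours. Under it, the cjridA knockout reproducibly falls between the parent and an aflagellate strain. PBS and plain MH appear to miss this partial defect, and it appears to fade by 48 hours, though both observations are anecdotal. A plate reader cannot recover a difference that is absent from the tubes, so medium and timing take priority over extra replicate wells.

1. Every batch will include the parent and an aflagellate pseC control.
2. Because the recipe is not known to suit the other mutants, a pilot will divide each culture among PBS, plain MH and MH with Tween-20. Separate tubes will be assigned to 2, 6, 24 and 48 hours, so that an early gap can be caught.
3. Each glass tube will receive 5 mL at an OD600 of 1.0, measured with a 1 cm light path. The top 1 mL will be removed for the starting reading.
4. Tubes will stand undisturbed in air at room temperature until the top 1 mL is sampled again.
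5. Equal volumes of the mixed samples will be read in the plate against blanks of the matching medium. Autoagglutination will be calculated as 100 × (starting OD − final OD) / starting OD.
6. Mutants will be compared with the parent from the same day, medium and reading time. The parent should settle and the pseC control should stay suspended, but this does not guarantee sensitivity to partial defects.

Where a plain medium separates a mutant from the parent, the main runs will keep it and use the clearest time. A gap seen only with Tween-20 will be measured in that medium and confirmed by complementation. Mutants with no gap in any condition will stay on the list until examined by motility and microscopy, including tests on MH agar.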